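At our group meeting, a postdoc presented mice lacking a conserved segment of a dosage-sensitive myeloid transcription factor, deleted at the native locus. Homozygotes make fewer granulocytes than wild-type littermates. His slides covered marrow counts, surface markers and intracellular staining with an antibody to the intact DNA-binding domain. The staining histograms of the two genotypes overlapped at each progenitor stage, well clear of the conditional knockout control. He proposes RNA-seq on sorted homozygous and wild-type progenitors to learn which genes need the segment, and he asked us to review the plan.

The plan can go ahead as proposed. This design becomes misleading when a deletion increases the amount of the factor, for instance by removing a region through which it represses its own gene. Homozygotes may then carry two to three times the normal amount of a weakened protein, and the excess can hide part of the defect even when the animals are plainly abnormal. In that situation, placing the deletion over a null allele usually gives a closer match to normal dosage.

His histograms settle the matter. The antibody recognizes a region that both proteins retain, the cells are matched for stage, and the signal is unchanged. These homozygotes match wild type in protein as well as in gene copies. Removing one copy could introduce a shortage that the present comparison does not have.

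He should proceed as follows.

1. Intercross deletion heterozygotes to obtain homozygous and wild-type littermates, each expected in a quarter of the pups.

2. Record abundance from the existing geometric mean fluorescence values as (homozygote − knockout)/(wild type − knockout). Overlapping histograms put this ratio near one, which documents why the design is appropriate.

3. Count and sort the same progenitor stage from several animals of each genotype. Use markers that the factor does not regulate, so that the gates capture equivalent cells.

4. Sequence the samples together and test homozygotes against wild type. The differences can be read as consequences of losing the segment at normal protein abundance.

5. If he wants to express these changes as a fraction of the knockout effect, first compare global expression profiles to check developmental stage. Knockout cells that arrest earlier would inflate the denominator. List genes that change only in the knockout separately, since they may reflect either stage or functions that the shortened protein keeps.

Any further deletion will need its own staining, but this one needs no additional cross.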